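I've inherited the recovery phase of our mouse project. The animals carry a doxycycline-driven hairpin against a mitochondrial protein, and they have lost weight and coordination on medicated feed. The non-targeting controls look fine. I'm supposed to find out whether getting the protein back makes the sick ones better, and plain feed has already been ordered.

Switching feed would change two things, though. It releases the knockdown and removes a drug that slows mitochondrial translation. If only depleted mice suffer from that drug, my controls and a genotype × withdrawal test would mistake relief for rescue.

So I'll keep dosing and randomize affected mice to empty AAV or AAV carrying a hairpin-resistant cDNA, titrated to roughly normal expression without overloading the heart. Plain feed becomes a comparison arm. Reports of this vulnerability conflict, so I should also try doxycycline on mice depleted by another route.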